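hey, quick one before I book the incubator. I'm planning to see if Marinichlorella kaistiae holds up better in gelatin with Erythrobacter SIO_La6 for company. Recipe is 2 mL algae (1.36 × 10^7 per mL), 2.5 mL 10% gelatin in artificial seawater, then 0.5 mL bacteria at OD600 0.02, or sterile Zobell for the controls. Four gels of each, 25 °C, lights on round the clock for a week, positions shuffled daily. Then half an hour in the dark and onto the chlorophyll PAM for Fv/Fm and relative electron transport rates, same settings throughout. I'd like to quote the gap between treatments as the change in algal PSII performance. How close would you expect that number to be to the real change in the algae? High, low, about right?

The first thing I'd ask is whether the PAM sees only the algae. Many Erythrobacter make bacteriochlorophyll a, whose near-infrared fluorescence can reach a detector fitted with a long-pass filter. A steady background adds to both F0 and Fm, lowering Fv/Fm only in the co-cultures and hiding some of any benefit. To pull a true 0.60 down to 0.57, it would need to be about 5% of the algal Fm.

That seems unlikely here. You start with about 5.4 million algae per mL of gel, against bacteria at a final OD of 0.002. The bacteria will grow, but they carry little pigment per cell, and these aerobic phototrophs make bacteriochlorophyll mainly in the dark. A week of continuous light should strongly suppress it, and half an hour of darkness won't rebuild it. I'd roughly expect a shift of 0.01 or less. Gelatin and Zobell background is largely shared between treatments and can be zeroed with a blank gel.

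The other issue is shading. If the co-cultures grow denser, their deeper cells receive less actinic light than the instrument assumes, which flatters relative electron transport at high irradiance. That takes a substantial difference in pigment through the layer being measured. Dark-adapted Fv/Fm is a ratio and is largely insensitive to density, provided the pulse saturates and the detector stays in range. Keep the gels equally thin, and be cautious with the top of the light curve if one set ends up much greener.

So I'd expect the gap to be about right, and I'd book the incubator. Quote the Fv/Fm difference as the change in maximum PSII efficiency, and keep the electron transport rates labelled as relative. A bacteria-only gel under the same lighting and settings is a cheap confirmation, and should read close to the blank.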